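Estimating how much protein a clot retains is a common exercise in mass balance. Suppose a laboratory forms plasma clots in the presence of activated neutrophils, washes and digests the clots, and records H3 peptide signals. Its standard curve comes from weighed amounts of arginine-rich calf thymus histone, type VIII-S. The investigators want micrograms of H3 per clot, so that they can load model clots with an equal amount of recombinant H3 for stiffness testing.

Peptide signals become protein amounts by comparison with a standard, and only the H3 in that standard yields H3 peptides. Because core histones are extracted together, type VIII-S is a mixture, probably dominated by H4 and H2 variants. Entering its whole weight as H3 inflates every result by 1/f, where f is its H3 mass fraction. Were f 0.2, the model clots would receive five times too much.

The best remedy is to recalibrate with recombinant H3 before choosing the load. To salvage the existing curve, first determine f for the same lot. Perform tryptic LC-MS/MS, combine variants by family, and count shared peptides only once. Since H3's short fragments can escape detection, verify the estimate by quantitative immunoblot against purified histones. Then multiply each original result by f.

Do not borrow a value for f, since variation among lots and suppliers has not been established. Nor can clot turbidity or fiber width reveal composition. List the original standard by mass and lot as mixed core histones.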